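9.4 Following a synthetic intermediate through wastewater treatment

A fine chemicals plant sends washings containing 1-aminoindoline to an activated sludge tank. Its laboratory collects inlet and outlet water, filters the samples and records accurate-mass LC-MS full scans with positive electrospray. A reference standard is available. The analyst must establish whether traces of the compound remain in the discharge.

The customary search uses the protonated molecule, here m/z 135.0917. N-Aminoindolines oxidise easily, however, and may shed two hydrogens in solution or during ionisation. A narrow window at the customary mass can then miss most of the signal, making contaminated water appear clean.

Calculate a second candidate by subtracting 2.01565, which gives 133.0760, and plot each within about ±0.003 Da. Treat them equally at first, since dominance of the lighter ion is known only from limited experience with a methylated relative. Examine a fresh standard in full scan at low collision energy, and adopt the ion with the best repeatable signal-to-noise ratio in spiked effluent. Verify that response and ion ratio are steady across concentrations, water types and the injection sequence.

Identification depends on retention time, because protonated 1-aminoindole has the same formula as the lighter ion. Run both standards where possible. Superimposable peaks in the two traces suggest oxidation after the column, while a separate peak suggests another compound in the water.

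If neither ion appears, look for further oxidation products at 131.0604, as the amine may have been transformed.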